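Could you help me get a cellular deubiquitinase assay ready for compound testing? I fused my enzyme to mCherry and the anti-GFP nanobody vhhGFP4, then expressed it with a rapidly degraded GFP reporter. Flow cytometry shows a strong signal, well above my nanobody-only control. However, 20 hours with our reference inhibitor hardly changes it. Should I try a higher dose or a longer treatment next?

Green signal accumulates both when the enzyme removes ubiquitin and when a tightly bound fusion protects the reporter without catalysis. That protection can be nearly complete, survives inhibition, and exceeds what the nanobody alone provides.

Before changing the dosing, test a catalytically dead fusion. If it is bright, weaken vhhGFP4 with the single interface mutation R35Q. Compare active, dead and enzyme-free versions at equal mCherry, looking for strong rescue by the active one only, then retest your inhibitor. This check matters because the evidence covers only truncated USP7 and USP28 in 293T cells.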